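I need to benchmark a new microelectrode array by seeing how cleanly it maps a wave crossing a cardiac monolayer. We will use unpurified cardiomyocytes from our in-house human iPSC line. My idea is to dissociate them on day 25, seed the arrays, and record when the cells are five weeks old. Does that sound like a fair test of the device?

The day 25 dissociation stands out. Unpurified m34Sk3 cultures replated from day 21 onward cluster and conduct slowly and unevenly, possibly because older cardiomyocytes lose the ability to form connected pathways. Should your line behave similarly, a good array would look faulty. Before trusting day 25, replate sister wells on days 15 and 25 at equal viable density, and map them optically beside undissociated controls around day 40. Late sheets must be uniform and equally fast. For this benchmark, seed by day 18 and age the cells on the arrays until day 35.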